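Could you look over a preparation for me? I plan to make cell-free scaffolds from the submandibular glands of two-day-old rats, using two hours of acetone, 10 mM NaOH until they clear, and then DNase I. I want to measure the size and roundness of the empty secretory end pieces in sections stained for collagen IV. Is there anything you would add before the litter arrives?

I would add a short crosslinking step ahead of the acetone. Your sequence collapses newborn mouse pancreas and fragments its basement membranes, gentle as the alkali sounds. If rat glands do likewise, your roundness values would describe processing damage. In the pancreas, pretreatment with the carbodiimide EDC holds the shape while the cells still come out. Whether rat salivary gland needs or benefits from it is unproven, so build a check into your first batch.

Take both glands from each pup. Rock one in 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature, and its partner in MES only. Rinse them in water and run your extraction, with water between reagents. Set aside a few native glands as your reference.

Stain everything for collagen IV, nuclei and E-cadherin. Look for open, unbroken outlines, because a collapsed scaffold can still stain for collagen. If the crosslinked glands resemble native ones and both cellular stains are gone, use that preparation for your measurements.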